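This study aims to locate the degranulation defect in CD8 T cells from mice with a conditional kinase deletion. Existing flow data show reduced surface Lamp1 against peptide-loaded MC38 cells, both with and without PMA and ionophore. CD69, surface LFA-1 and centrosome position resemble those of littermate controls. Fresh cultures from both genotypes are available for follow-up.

**Rationale.** Failed rescue will not be taken as proof of an exocytosis defect. The drugs circumvent TCR signalling while leaving robust secretion dependent on integrins, and defective adhesion or force transmission can spare every marker above.

**Primary analysis.** Lamp1 and CD69 will be recorded after 90 minutes in unstimulated, drug-treated (10 ng/mL PMA, 1 µM A23187), target-stimulated and combined wells. For each mouse, we will calculate combined minus drug-treated Lamp1. A selective fall in this difference will favour a contact defect. A fall with drugs alone will favour a secretory defect, provided controls rise clearly above baseline.

**Validity.** Because published experience is inconsistent, we will test whether 10 µg/mL anti-LFA-1, compared with isotype, removes the difference in controls. Targets will be stained for ICAM-1, and ineffective blockade will not exclude other integrins.

**Decision rule.** Conjugates will be scored over all T cell events. Impaired contact will prompt ICAM-1 adhesion and DNA tension probe assays. Granule transport and fusion will be examined once contact is shown to be intact.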